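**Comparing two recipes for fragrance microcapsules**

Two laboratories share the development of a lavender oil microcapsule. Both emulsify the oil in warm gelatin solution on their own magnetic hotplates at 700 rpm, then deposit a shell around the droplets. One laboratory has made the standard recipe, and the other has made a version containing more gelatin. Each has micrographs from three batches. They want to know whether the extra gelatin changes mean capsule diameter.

A t-test on these batches cannot answer the question, because recipe and stirrer changed together. Capsule size follows droplet size, which depends on the agitation delivered. Motors, magnetic coupling and plate designs vary, and two models at the same setting can yield diameters that differ by about a third. That is enough to imitate a recipe effect or conceal one.

Close agreement among batches offers no protection, since they share their instrument's bias. Nor does it help to calculate from inverse speed scaling that the dials would have to be implausibly wrong. That calculation assumes speed is the only way the instruments can differ. Proceed as follows.

1. Standardize the vessel, stir bar, liquid volume, temperature and sizing procedure, and record the stirrer used for every batch.
2. Establish the standard recipe as a reference, with three independent batches and at least 200 measured capsules. Repeat it whenever hardware changes.
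3. Make both recipes on one stirrer if possible. To rescue the existing data, repeat at least one recipe on the other laboratory's instrument.
4. If both stirrers will remain in use, make both recipes on both, with three batches per combination.
5. Calculate one mean per batch. For the full two-stirrer design, fit log(mean diameter) = recipe + stirrer + interaction. With natural logs, exponentiating a recipe contrast gives a diameter ratio.
6. Check that the recipe effect appears within each stirrer. If its magnitude differs, give each ratio separately.
7. Until the additional batches exist, report the sizes with a statement that both factors changed, even if the trend agrees with theory.

Evidence for the size of this bias is limited, and its cause has not been established. There is no standard correction or ranking of models. The reference batches reveal its direction and magnitude at the speed and viscosity actually used.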